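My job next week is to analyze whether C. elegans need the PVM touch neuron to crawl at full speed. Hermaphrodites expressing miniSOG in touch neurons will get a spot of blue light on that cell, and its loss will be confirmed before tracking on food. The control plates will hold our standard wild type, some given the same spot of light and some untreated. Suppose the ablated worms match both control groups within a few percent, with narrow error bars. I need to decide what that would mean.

Equal speeds tell me something only if the reference animals are healthy. The troublesome design is the one that uses unlit miniSOG carriers as the reference, because worms expressing it in touch neurons can crawl poorly in the dark. That is known from a lone strain, with labs differing on it, so anyone relying on dark carriers should check them against noncarriers and wild type.

My reference animals, though, are the wild type itself. Chronic effects of miniSOG, activation by stray light, the array, its marker and the transgenic line's background cannot slow worms that have none of them. Nor would a handicap in the transgenic line explain this result, since it would pull the ablated animals below wild type, and I am supposing that they keep up. Worms lacking the cell would be crawling at the normal rate.

So this is a straightforward analysis. I'll compare speeds by plate, give the differences with their intervals, and, with a match that close, report that PVM is not required for normal crawling speed on food.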